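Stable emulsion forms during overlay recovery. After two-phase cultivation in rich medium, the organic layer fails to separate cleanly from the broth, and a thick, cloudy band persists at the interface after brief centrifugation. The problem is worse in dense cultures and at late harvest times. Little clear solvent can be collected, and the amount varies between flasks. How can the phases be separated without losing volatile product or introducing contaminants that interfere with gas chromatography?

Spin harder and longer first, because the band is most likely solvent droplets stabilised by protein and debris from lysed cells. Transfer the overlay and the whole band to a tightly capped, solvent-compatible tube and centrifuge at 15,000 to 20,000 g for 10 minutes, or about 4,000 g for 30 minutes in larger tubes.

If the band persists, try these in order:

- Add solid NaCl to near saturation in the aqueous portion, invert gently and spin again. Salt aids separation and drives hydrophobic product into the solvent.
- Freeze the sealed tube at -80 °C, thaw at room temperature and respin. Ice formation ruptures the films around droplets.
- Extract the entire sample with a measured volume of ethyl acetate or hexane, spin, and dry the extract over anhydrous sodium sulfate.

Avoid heat and evaporation, which lose product, and detergents or silicone antifoam, which can add GC peaks.

Complete recovery is unnecessary if you add an internal standard to the overlay before cultivation, such as tetradecane in dodecane. The product-to-standard ratio then corrects for variable recovery, and 10 to 50 µL of clear solvent is enough to dilute for injection. Check your chosen treatment once with a blank and a product-spiked culture.

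For future runs, use a 20% overlay, harvest before extensive lysis and rest the flasks for 15 minutes before sampling.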